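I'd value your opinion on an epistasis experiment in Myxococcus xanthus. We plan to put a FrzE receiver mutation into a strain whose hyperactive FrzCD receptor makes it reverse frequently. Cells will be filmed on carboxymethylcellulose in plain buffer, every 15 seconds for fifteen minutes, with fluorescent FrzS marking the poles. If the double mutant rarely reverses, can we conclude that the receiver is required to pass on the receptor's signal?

Lost reversals often raise fears of stimulant toxicity, but in plain buffer there is no stimulant to blame.

Consider, though, that you are altering a regulator in a circuit whose input is already stuck high. If that regulator normally holds activity down, the combination may overwhelm a process that depends on going back and forth. The resulting silence looks just like a broken connection.

Your receptor provides the high input, and the receiver is in fact inhibitory. Combining these mutations does strongly reduce reversals, so you would get your result and assign the domain the opposite of its real role.

You couldn't draw that conclusion, then. Receiver mutants reverse more than wild type under mild activation and much less under strong activation, probably because signaling becomes excessive. Test the receiver mutation with a normal receptor, from zero through about 0.15% isoamyl alcohol, beside wild type and a kinase null. Frequent reversals at low doses would exclude a required relay. Then delete the amplifier FrzZ from your double mutant. That deletion rescues the alcohol-induced collapse, and it should bring back reversals here too if excess signal is responsible.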